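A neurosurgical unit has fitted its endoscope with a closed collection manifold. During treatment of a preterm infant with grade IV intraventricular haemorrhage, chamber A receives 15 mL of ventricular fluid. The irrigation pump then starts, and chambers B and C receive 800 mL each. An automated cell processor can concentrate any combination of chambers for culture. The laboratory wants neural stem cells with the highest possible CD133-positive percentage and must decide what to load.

The usual approach is to concentrate every chamber to avoid losing cells, but that mixes the best starting material with a poorer source.

**Question 1. What should be loaded, and how is it cultured?**

Load only A, the undiluted cerebrospinal fluid collected before the pump started. Pellet its cells at 370 × g for 10 minutes, then grow them on poly-L-ornithine/laminin in neural stem cell medium containing EGF and FGF2 at 20 ng/mL each and LIF at 10 ng/mL.

**Question 2. Would cultures from B and C catch up during expansion?**

They should not be expected to. At passage 3, their CD133-positive share is likely to be under half that from A. Cells shed by the damaged germinal zone may gather in the standing fluid and leave with it, although this explanation is untested.

**Question 3. How can the unit confirm its choice?**

Because the evidence is sparse and donors vary, it should culture A and the washings separately for several infants, then compare CD133 percentages within each infant at matching passages. Total yield needs its own count.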